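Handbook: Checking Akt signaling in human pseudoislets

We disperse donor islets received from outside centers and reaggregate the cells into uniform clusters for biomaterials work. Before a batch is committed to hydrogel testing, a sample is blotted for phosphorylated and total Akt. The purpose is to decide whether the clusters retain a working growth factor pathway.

1. Rest clusters overnight in CMRL-1066 with 10% serum and about 5 mM glucose, so that they recover from handling.
2. Divide them equally among vehicle, IGF-1, MSDC-0160 and combined treatments. Never reject a batch on IGF-1 alone. The source islets often carry chronic mTOR/S6K1 feedback that disables IRS coupling, even without diabetes, so viable cells can ignore ligand.
3. Make the combined treatment your positive control, since MSDC-0160 eases the feedback while IGF-1 supplies the stimulus. Use 100 ng/mL IGF-1 for 90 minutes at 37°C, initially with 10, 20 and 50 µM sensitizer to find the lowest effective dose.
4. Wash cold and sonicate with phosphatase and protease inhibitors to preserve the signal.
5. Normalize Thr308 and Ser473 to total Akt, then to vehicle, because baselines vary. A rescue puts both above vehicle and ligand alone.
6. Confirm that phospho-S6/total S6 falls, as evidence of lower mTOR activity. Otherwise, adjust the dose.
7. Validate this over several batches, including a starved sample briefly pulsed with IGF-1. Reports on intact islets disagree, and reaggregated cells may behave differently.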